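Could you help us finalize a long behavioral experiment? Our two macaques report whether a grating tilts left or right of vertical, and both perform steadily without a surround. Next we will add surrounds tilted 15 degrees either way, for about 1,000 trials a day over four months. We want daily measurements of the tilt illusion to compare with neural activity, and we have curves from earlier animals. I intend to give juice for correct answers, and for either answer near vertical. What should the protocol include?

Estimate each surround's perceptual shift as the session runs, and make that estimate the dividing line between rewarded answers.

Free juice near vertical won't protect your measurement. On the other trials, each surround produces mainly one kind of error, so a monkey profits by adopting an opposing criterion. Random or withheld juice has the same weakness. Much of the measured illusion could disappear within a few dozen sessions, depending on learning speed.

1. Confirm that performance without a surround is unbiased, and mix those trials into every session as your reference.

2. Fit the conditions together using Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c). Tilt is x, Φ is the cumulative normal, λ covers lapses, and S_c is noise. The perceptual shift P_c is zero without a surround, while decision bias D is common to all conditions.

3. Build Gaussian priors for P_c from your earlier animals, allowing unequal magnitudes for opposite surrounds. Use a zero-mean Gaussian for D and gamma priors for S_c. Uninformative priors make early rewards erratic.

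4. Open with boundaries at the prior means, and begin trial-by-trial updating when all conditions have been shown.

5. Pay for "right" when x exceeds P_c's posterior mean and "left" when it is lower. Never add D, which would subsidize a side preference. Center the tilts on each boundary if you can.

6. Refit priors hierarchically overnight, regressing P_c on settings such as eccentricity. Take widths from predictive uncertainty, including day-to-day variation.

7. Rehearse on simulated learners with known shifts, including priors off by two standard deviations. Once running, check whether final estimates, relative to a time-independent model, trend toward smaller illusions across sessions.

Those checks matter because validation in animals is limited. You need a perceptually unbiased reference, a shared decision bias, and estimation faster than criterion learning. Even steady estimates could conceal compensation acquired earlier.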